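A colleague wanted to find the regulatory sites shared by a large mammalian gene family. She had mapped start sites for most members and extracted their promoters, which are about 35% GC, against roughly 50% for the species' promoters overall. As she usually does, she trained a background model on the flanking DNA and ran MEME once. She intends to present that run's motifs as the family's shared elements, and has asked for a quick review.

The list may be incomplete. A background trained on this DNA expects short AT-rich words to be common. A real site of that kind, such as a homeodomain site, may be only modestly enriched, and so fail to stand out in a search over all possible motifs.

She should repeat the run with a background built from all the species' promoters, leaving every other setting alone. That model finds AT-rich words more surprising and can bring such sites into view. She should pool both lists, since a generic background can lose motifs too.

Some additions may reflect composition alone, so each candidate then needs three tests, corrected for the number of motifs. Is it more frequent than in 10,000 dinucleotide-preserving shuffles? Is it more frequent near the start site than in an equally long adjacent upstream window, by a one-sided binomial test? Are its bases more conserved than other promoter bases, by a one-sided rank-sum test? She should lead with motifs passing all three, and plot site positions before dropping the others.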